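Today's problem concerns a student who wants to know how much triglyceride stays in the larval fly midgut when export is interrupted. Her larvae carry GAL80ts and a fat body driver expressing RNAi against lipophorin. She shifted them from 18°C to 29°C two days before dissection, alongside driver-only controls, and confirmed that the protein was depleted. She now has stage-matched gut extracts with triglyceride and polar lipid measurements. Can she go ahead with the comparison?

Before answering, ask what was blocked. There is a case in which two days would worry us. When dominant-negative dynamin is induced in enterocytes, droplets build up over 3 to 6 hours and are strongly reduced by 24. One untested explanation is that prolonged inhibition also damages lipid uptake. With that tool, you harvest at about 6 hours, because a late sample can hide the export defect.

But look at her genotype. She has removed the carrier that takes lipid away from the gut, and she has left enterocyte dynamin alone. Lipophorin depletion causes sustained retention. Her long induction is appropriate, since it gives the RNAi time to act and the existing protein time to turn over.

So yes, she should proceed as usual. She divides triglyceride by polar lipid for each pool, then compares knockdown pools with the identically shifted controls, reporting the ratio and its uncertainty across independent pools. She can read an increase as retained lipid, and she has no reason to repeat the harvest at 6 hours.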